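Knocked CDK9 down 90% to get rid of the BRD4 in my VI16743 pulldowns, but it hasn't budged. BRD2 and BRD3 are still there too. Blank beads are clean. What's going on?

Most likely BRD4 is binding VI16743 directly, rather than riding in on CDK9. Quite a few kinase inhibitors also fit the acetyl-lysine pocket of BET bromodomains, even without an obvious acetyl-lysine mimic, and VI16743 beads tend to enrich all three of these proteins together. That would explain the clean blank beads and the presence of BRD2 and BRD3, which lack the C-terminal domain BRD4 uses to bind P-TEFb. Enrichment alone doesn't prove direct binding, so check by competition.

The quickest test is to preincubate lysate for 30 to 60 minutes at 4 °C with DMSO, 10 µM (+)-JQ1 or 10 µM inactive (-)-JQ1, then do the pulldown and blot for BRD4 and CDK9. Include a free VI16743 sample at 10 to 20 µM if you have some.

- If only active JQ1 removes the BETs and the kinases stay, capture depends on the bromodomains and is very probably direct. Binding of a recombinant bromodomain to the beads would prove it. Competition by free VI16743 shows only that capture is specific, since partners leave with their kinases.
- If JQ1 does little, they may be arriving on chromatin or with another captured protein. Treat the lysate with Benzonase at about 250 U/mL with 2 mM magnesium chloride, spin hard, and wash with 0.5 to 1 M NaCl. Run the nuclease condition alongside the competition, since JQ1 also releases BETs from acetylated chromatin.
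- If neither JQ1 nor free compound competes and the washes don't help, suspect nonspecific sticking to the ligand-coated surface, which blank beads don't mimic. Try a lower coupling density.

Check CDK9 in the eluates too. If it fell along with the input while BRD4 held steady, you can dismiss the remaining 10% as the carrier.

If JQ1 works, drop the knockdown and add 1 to 10 µM routinely to the lysate, checking once that kinase recovery is unchanged. Avoid using it on live cells for this, as it rapidly changes transcription. If the BETs persist but aren't costing you kinase identifications, just flag them as putative direct binders and filter them out of the kinase analysis.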